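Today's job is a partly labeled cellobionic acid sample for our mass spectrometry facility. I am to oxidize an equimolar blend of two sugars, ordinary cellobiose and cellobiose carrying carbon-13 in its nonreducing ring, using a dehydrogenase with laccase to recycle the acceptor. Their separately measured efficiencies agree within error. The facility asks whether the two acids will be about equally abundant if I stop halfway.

Can I trust separate efficiencies in a shared pot? I would hesitate if the sugars differed in length, since a dehydrogenase can favor longer chains beyond what its constants predict. Then I would track each sugar and acid in the working mixture.

Both of mine are cellobiose, though, and a carbon label far from the reacting position should have a negligible effect. I can use vA/vB = (kcat/KM)A[A]/((kcat/KM)B[B]), which comes to about one. I will tell the facility to expect roughly equal amounts and go ahead.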